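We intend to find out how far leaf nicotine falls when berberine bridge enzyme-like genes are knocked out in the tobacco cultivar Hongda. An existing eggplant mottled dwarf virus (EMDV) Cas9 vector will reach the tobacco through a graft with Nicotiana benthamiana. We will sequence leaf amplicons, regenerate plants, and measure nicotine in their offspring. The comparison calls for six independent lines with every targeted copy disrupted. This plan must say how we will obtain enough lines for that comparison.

Leaf editing by EMDV overstates the yield of edited plants: regenerants are edited at only about half the leaf frequency, and complete knockouts are scarcer still. Sizing the culture directly from leaf reads would leave the nicotine comparison short of lines.

1. Tobacco will be the rootstock. With a phytoene desaturase guide, this gives about three times the leaf editing of a tobacco scion. That ratio is unproven for our targets, but Hongda rootstocks do edit efficiently at these genes.
2. In insect-proof containment, we will wedge-graft plants six to eight weeks old. They will heal for seven days at 27°C and 80% humidity under continuous light, then grow at 25°C with 16-hour days.
3. We will rub vector sap onto two leaves of each healed N. benthamiana scion. About four weeks later, we will measure the indel frequency, L, in young, symptomatic tobacco leaves.
4. For six complete knockouts, we will regenerate at least 3 × 6/L shoots, rather than the 2 × 6/L needed for six plants with any edit. If L were 0.25, that would mean at least 72 shoots instead of the 24 suggested by the leaves.
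5. Discs will spend four to six weeks on Murashige and Skoog medium with 1 mg/L benzylaminopurine, without selection. Shoots will be rooted without hormone.
6. We will genotype every target copy in the first 30 regenerants and resize the culture from our own knockout rate. Two knockouts in 30, for example, would raise the total to 90.
7. We will test for virus by RT-PCR, expecting only about one regenerant in ten to be both edited and virus-free. We will self the knockouts and repeat both tests on their progeny, since chimeric edits can be lost and freedom from virus needs confirming.

We will compare nicotine in confirmed, virus-free knockout progeny and unedited Hongda controls, treating each independent line as one replicate.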